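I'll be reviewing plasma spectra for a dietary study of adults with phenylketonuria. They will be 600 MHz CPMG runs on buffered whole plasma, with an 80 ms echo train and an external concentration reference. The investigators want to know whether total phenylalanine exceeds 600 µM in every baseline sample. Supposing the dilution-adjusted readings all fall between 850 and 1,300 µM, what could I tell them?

This is a total being inferred from a filtered signal, with a binding partner still present. Molecules that exchange on and off protein lose intensity during the echoes, and phenylalanine can read a third low. To estimate the actual totals, I would multiply by about 1 + 0.567 × the line's excess width in Hz, net of its protein-free width and formate's shim correction.

But could that loss change a yes to a no? Binding only takes signal away, and the reference is outside the plasma, where protein can't affect it. A reading of 850 µM therefore means about that much or more, and the margin over 600 is far beyond ordinary integration error. I'd use the routine integrals and tell them that every baseline sample exceeds the threshold.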